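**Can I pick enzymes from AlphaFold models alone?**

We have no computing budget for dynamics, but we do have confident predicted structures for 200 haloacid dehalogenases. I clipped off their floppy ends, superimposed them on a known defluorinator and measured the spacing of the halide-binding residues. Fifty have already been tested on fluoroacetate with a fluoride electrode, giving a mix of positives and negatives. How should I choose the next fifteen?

**Best answer**

Put those ends back. The C-terminus helps determine whether these enzymes defluorinate, so matching pockets can hide different activities. Pocket spacing is unreliable even with dynamics, and family branches mix both types.

Use the electrode results instead. Align all 200 complete sequences, convert each variable position into binary residue indicators, and fit a random forest to the fifty tested enzymes. Choose about twelve dissimilar candidates with high predicted probabilities and three with lower ones. Support for this is still thin, so check that it predicts whole clusters left out of training before ordering.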